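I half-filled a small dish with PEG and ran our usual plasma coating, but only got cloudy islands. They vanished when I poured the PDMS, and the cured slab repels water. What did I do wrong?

Most likely the PEG was too deep. It should be no more than about 20 to 30 μm, probably because the skin wrinkles and needs its troughs to rest on the dish floor to carry the PDMS. The islands were probably fragments that got swept aside or sank when you poured, leaving ordinary PDMS cured against liquid.

Next time, plasma-clean and weigh the dish, cover the floor with PEG, and drain it under vacuum for about an hour, tilted with the opening downward. Reweigh, aiming for 2.2 to 3.4 mg per cm² of floor, and drain longer if needed.

Alternatively, plasma-clean a glass slide, spin on liquid PEG at roughly 2,000 to 3,000 rpm for 30 to 60 seconds, and coat it promptly. Without a spinner, spread a drop and scrape nearly all of it off with another slide. Look for a continuous, matt skin before committing any PDMS.

Put a bare silicon chip in the same run. If the thin layer works, you have your fix. Otherwise, check these in order:

- Bubbling, slow pump-down or a changed glow suggests wet PEG. Dry it under vacuum at about 60 °C for a few hours, and reach your normal base pressure before starting.
- A properly coated chip beside patchy PEG suggests too little deposition, since liquids can need more than solids. Try two and four times your usual duration at the same power, with cooling breaks.
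- A poorly coated chip points to the plasma itself, so check monomer flow, leaks and power delivery.

Once you have a skin, degas the PDMS beforehand and pour it gently at one edge so that it creeps across. Let it set overnight at room temperature, finish at 60 °C for two hours, then peel and rinse well. Test wetting after an overnight water soak, because leftover PEG can mimic success.

If you need a wettable slab straight away, give cured PDMS 30 to 60 seconds of oxygen plasma and store it under water, as the effect fades within hours in air.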